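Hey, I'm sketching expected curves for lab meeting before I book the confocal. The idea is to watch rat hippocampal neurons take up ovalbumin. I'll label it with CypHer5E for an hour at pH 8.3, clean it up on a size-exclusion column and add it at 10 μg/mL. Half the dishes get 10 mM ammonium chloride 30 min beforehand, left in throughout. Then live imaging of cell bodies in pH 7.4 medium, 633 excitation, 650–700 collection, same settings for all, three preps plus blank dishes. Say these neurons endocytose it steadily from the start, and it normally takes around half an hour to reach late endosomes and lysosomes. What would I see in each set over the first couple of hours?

Draw the untreated curve starting near background, creeping up at first, then climbing steadily from about 30 minutes to two hours as bright puncta fill the cell bodies. Draw the ammonium chloride curve low and nearly flat, a little above the blanks.

CypHer5E is dim at pH 7.4 and brightens in acid, so ovalbumin in the medium gives only a steady background. Mildly acidic early endosomes provide the first signal, which builds as protein accumulates in late endosomes and lysosomes. Ammonium chloride raises the pH of these compartments within minutes, and leaving it in prevents recovery. Those neurons will therefore stay dim even while they continue taking up ovalbumin.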